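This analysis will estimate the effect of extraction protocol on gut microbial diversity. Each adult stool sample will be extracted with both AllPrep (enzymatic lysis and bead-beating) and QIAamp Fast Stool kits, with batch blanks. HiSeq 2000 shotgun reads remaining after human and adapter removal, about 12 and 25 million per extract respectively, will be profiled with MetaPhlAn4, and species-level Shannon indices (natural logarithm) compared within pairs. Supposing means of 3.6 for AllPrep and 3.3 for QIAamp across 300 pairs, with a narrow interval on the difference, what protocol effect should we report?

Pairing removes differences between donors, so I'm looking for what else separates the two extracts. The obvious thing is depth. QIAamp has about twice the reads, which lets MetaPhlAn4 detect more rare species, and that error won't cancel within pairs because it always favours the same kit.

How much could it move Shannon? Each species contributes its proportion times the negative logarithm of that proportion. At 12 million reads, the species that slip below detection are at roughly 0.001 to 0.01% abundance. If doubling the depth reveals thirty more at 0.005% each, they total 0.15% of the community and add roughly 0.01 to the index. To produce 0.3, the missed species would have to make up several percent of the community, which is implausible at these depths. Richness would be sensitive to this, but Shannon is barely affected. The direction also matters: extra depth raises the QIAamp value, so it would slightly shrink the observed gap. Subsampling each pair to equal depth should leave the estimate almost unchanged.

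I also wonder about reagent contamination, since each kit brings its own. Adult stool yields so much microbial DNA, though, that contaminants should be a negligible fraction, and the batch blanks would reveal an unusual problem. Better lysis of tough Gram-positive cells by enzymes and beads is a much likelier explanation, and that is part of the protocol effect we want to measure.

I would report that AllPrep gives a mean species-level Shannon index 0.3 higher than QIAamp Fast Stool (3.6 versus 3.3), with the paired confidence interval. That corresponds to about 35% more effective species, roughly 37 versus 27. It is an effect of the whole protocol on measured diversity, and doesn't by itself isolate bead-beating or establish which kit is closer to the true composition.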